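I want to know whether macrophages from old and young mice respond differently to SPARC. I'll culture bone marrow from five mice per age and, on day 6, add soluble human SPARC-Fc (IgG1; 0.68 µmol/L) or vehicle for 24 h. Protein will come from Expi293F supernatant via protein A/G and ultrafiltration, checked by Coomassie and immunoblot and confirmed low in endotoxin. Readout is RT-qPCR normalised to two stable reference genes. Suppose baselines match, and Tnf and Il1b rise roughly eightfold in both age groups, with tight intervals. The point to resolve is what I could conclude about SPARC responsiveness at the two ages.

My first thought is that vehicle does not control for the tag. Human IgG1 binds mouse Fcγ receptors, and 0.68 µmol/L is enough to occupy the high-affinity ones. But activation requires receptor clustering, and soluble, unaggregated Fc is a poor stimulus. Aggregates from acid elution or ultrafiltration could cluster receptors, as could fusion protein bound to a surface. Even then, Fc receptor ligation without a second stimulus usually gives a modest or transient cytokine response. To overturn the reading, it would have to supply much of an eightfold rise in both genes at 24 hours, or cancel an age difference almost exactly. With endotoxin confirmed low, I think a mainly SPARC-driven response is more likely, although this design does not formally separate the two parts of the fusion.

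Next I wonder whether one dose could hide a difference. This is a generous concentration, roughly 40 µg/ml, and two groups with different sensitivities could reach the same plateau. Nothing here shows saturation, but it limits the claim to the dose and time tested. Matching baselines and tight intervals do make the similarity informative, since they exclude a large difference under these conditions.

I also note that these macrophages spent six days differentiating in the same medium. They retain what is inherited from aged progenitors, but lack the continuing influence of aged tissue, so I would not extend the result to resident macrophages.

I would conclude that marrow-derived macrophages from young and old mice both respond to SPARC-Fc, most likely through SPARC, with comparable induction of Tnf and Il1b at 0.68 µmol/L and 24 hours. I would report the old-to-young response ratio with its interval. An equimolar, identically processed Fc control or untagged SPARC would firm up the attribution, and a dose series would be needed to claim equal sensitivity.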